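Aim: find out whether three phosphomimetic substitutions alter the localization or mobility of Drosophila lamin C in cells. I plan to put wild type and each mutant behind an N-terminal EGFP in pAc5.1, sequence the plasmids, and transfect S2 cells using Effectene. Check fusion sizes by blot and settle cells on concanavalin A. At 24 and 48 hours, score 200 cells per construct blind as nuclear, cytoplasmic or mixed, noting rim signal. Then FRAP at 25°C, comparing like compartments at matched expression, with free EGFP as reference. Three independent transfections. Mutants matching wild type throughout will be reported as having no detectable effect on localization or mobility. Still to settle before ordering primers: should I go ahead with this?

We can start with the tag, since lamins must assemble and EGFP is bulky. An N-terminal fusion could alter assembly somewhat, but every construct carries it in the same position, and the blot will reveal substantial cleavage that might masquerade as diffuse protein. Noting rim signal tells us whether the wild-type fusion reaches the lamina. Lamin C has no CaaX motif, so we have no farnesylation to protect, and some nucleoplasmic signal would be unsurprising.

Next comes abundance. The actin promoter is strong, and excess lamin can form aggregates or spill into other compartments. If a mutant accumulated to a different level, dose could look like an effect of the substitution. However, FRAP is compared at matched expression, while the blots and two scoring times should help expose a large imbalance. Comparing like compartments also stops us from mistaking a shift from rim to nucleoplasm for altered exchange within the rim. Free EGFP diffuses much faster than assembled lamin, but it only serves as a mobile reference, and the decisive comparison is with wild type.

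We might also worry about the host. S2 cells contain lamin Dm0, which could help retain a weakened mutant, and their kinases could phosphorylate wild-type lamin C and narrow the contrast. An acidic residue may also imitate phosphate poorly. These possibilities would undermine a claim that phosphorylation at these sites is irrelevant, but the proposed report only says that the substitutions had no detectable effect in this assay. Meanwhile, FRAP can catch changes that coarse localization categories miss. Concanavalin A spreading is shared by all constructs, and 25°C suits these cells.

I would order the primers and go ahead as planned. I am fairly confident that none of these risks undermines the comparison, and the wording proposed for a negative result fits what we would have measured.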